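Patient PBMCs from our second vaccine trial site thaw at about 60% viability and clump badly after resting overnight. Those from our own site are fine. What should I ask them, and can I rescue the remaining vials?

My best bet is that their blood waits too long before processing. Aged granulocytes carry over into the PBMC layer, die on thawing and release DNA, which causes the clumps. You can probably recover usable cells, though lost function may not return.

Ask for actual draw and freezing times, ideally under eight hours apart, along with the tube type, holding temperature and viability before freezing. Next, ask about freezing itself: whether they use 10% DMSO, how long cells sit in it, whether they cool at about 1°C per minute, and how soon vials move from -80°C to nitrogen. Finally, get the storage and shipping temperature logs.

Many CD15-positive cells in a fresh preparation point to delay or poor separation, whereas clean, healthy cells that thaw badly implicate freezing or transport. Have them thaw a retained vial locally while you thaw its shipped partner. If only yours is poor, look at shipping. If that doesn't settle it, watch them process a healthy donor sample.

Practise the rescue on an expendable vial. Thaw quickly at 37°C, dilute gradually into 10 ml of warm medium containing Benzonase at 25 to 50 U/ml, and spin at 300 g for ten minutes. Repeat the wash, avoiding EDTA because the enzyme needs magnesium. Rest at about two million cells per ml, comparing two to four hours with overnight, then pass through a 70 micron strainer and recount before plating. Magnetic dead cell removal can help if you can afford the cell loss.

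If viability stays below about 70%, favour flow cytometry with a viability dye over ELISpot, and include a viral peptide control such as CEF, since PMA can flatter damaged cells. The worst vials may still serve for DNA-based TCR sequencing. Apply any revised protocol and acceptance criteria to both sites, and run each patient's time points together, so that handling differences don't masquerade as vaccine effects.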